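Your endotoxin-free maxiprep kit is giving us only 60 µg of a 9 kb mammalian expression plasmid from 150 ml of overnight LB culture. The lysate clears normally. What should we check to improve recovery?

The likeliest cause is too little plasmid in the culture, followed by loss during precipitation. A high-copy plasmid should give roughly 300 to 750 µg from 150 ml, while 60 µg can be normal for a low-copy backbone, so check the origin first.

To locate the loss, miniprep 2 ml of your next culture before harvesting. Under about 1 µg per ml points to the culture, whereas 3 µg per ml or more points to the purification.

- If the culture is poor, start from a fresh colony, use fresh antibiotic (carbenicillin in place of ampicillin), and grow for 14 to 16 hours in a flask at least four times the culture volume. For lentiviral or repetitive constructs, try NEB Stable at 30°C.
- If the backbone is low copy, use 300 to 500 ml and scale the lysis buffers as the handbook directs.
- If your protocol includes isopropanol precipitation, use 0.7 volumes at room temperature and spin at 15,000 g for 30 minutes. Mark the tube, since the glassy pellet is easily lost, and rinse the wall when redissolving.
- If binding or elution is poor, check buffer additions, warm the elution buffer to 50°C and elute again.

Save the cleared lysate, flow-through, wash and eluate, then precipitate aliquots for a gel. If a known high-copy control also fails, send us that image and the kit lot number.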